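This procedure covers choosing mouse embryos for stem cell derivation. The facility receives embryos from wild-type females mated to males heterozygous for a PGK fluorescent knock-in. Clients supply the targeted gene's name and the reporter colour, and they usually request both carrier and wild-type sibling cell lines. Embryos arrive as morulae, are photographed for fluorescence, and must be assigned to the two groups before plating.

Fluorescence in these photographs can arise only once enough reporter accumulates, and PGK cassettes can stay weak until their host gene turns on strongly.

1. Look up each host's strong zygotic onset, because the promoter alone cannot predict visibility. Expect roughly the 8-cell stage for Pou5f1 and the blastocyst for Sox2.
2. Assign groups after that onset, once about half are clearly positive, because earlier sorting leaves carriers among the wild types.
3. Genotype both groups for each new allele, because evidence for this timing covers only two loci.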